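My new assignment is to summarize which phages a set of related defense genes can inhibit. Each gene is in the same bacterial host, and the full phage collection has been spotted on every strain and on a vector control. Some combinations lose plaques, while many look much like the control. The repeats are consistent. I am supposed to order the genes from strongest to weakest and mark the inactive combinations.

Normally I would rank by efficiency of plating, but a phage can lose much of its yield in every infection and still leave a countable plaque. Consistent repeats would merely repeat that blind spot. I need to measure multiplication in liquid for every combination, above all the apparent negatives.

I will match exponential cultures for density and induction, and check that expression does not slow growth. Each gets about 0.005 phage per cell, with an identical dose going into sterile medium as my input. Around three hours should let yield losses compound, though a pilot must show the control rising at least a hundredfold without leveling off. Then I will remove the cells and titer everything on one permissive strain.

Fold replication is final titer over input. My protection score is log10(control replication / defended replication), with uncertainty from three or more biological replicates.

I will rank within each phage and show both assays, because the advantage of liquid is not established across defense families. Only pairs negative in both get "no defense detected."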